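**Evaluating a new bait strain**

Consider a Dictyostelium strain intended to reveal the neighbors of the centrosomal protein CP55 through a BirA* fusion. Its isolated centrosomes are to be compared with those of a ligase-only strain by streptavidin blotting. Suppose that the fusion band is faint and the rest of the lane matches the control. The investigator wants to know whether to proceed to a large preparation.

A weak bait band is acceptable when the fusion localizes correctly and labels the proteins around it. The established example is γ-tubulin fused to BirA*, which stays faint in isolated Dictyostelium centrosomes while strongly labeling CDK5RAP2. There, the neighbor's band shows that the enzyme works, and rejecting the strain would be a mistake.

In the CP55 case, no other band exceeds the control. There is no evidence of a working construct to overlook, so ordinary troubleshooting is appropriate.

Begin with an antibody blot to see whether the fusion is expressed at its expected size. Next, confirm that biotin was supplied at the intended concentration and for the intended time. Then assess ligase activity by comparing biotinylation in whole-cell lysates from this strain, untransformed cells and a strain known to label well, all processed together. Use microscopy to confirm that the fusion reaches the centrosome.

Correct any fault these checks uncover and repeat the small blot. Scale up once the properly localized fusion labels other proteins above background.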